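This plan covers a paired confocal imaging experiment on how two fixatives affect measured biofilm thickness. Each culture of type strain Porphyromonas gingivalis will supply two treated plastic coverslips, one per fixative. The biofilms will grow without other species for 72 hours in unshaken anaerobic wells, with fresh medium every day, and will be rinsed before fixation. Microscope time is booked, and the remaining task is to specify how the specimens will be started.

Wells will be inoculated at an A600 of 0.01, using a stock volume of 0.01 times the final volume divided by the stock's A600. This light inoculum establishes despite daily feeding, whereas a heavy one can leave little or nothing attached to image. Evidence for that effect is limited, so we will first compare 0.003, 0.01, 0.03, 0.1 and 0.3 in three independent cultures, judging rinsed coverslips by blank-corrected crystal violet. Should the broth grow but coverage remain poor, our first adjustment will be to add fewer cells.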